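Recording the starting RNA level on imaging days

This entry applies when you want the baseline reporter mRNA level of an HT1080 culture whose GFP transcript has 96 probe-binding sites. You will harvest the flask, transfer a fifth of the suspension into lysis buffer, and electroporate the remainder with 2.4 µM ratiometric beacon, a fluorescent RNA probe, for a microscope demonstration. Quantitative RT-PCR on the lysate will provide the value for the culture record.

In this HT1080 reporter, electroporating 1.6–4.8 µM beacon raises mRNA and protein at 24 hours. That requires living cells to receive probe. Your sample is lysed before loading, so its RNA cannot be affected.

1. Extract RNA from the lysate and treat it with DNase, so that reporter DNA is not counted.
2. Run quantitative RT-PCR for GFP and your usual reference gene, which corrects for differences in input.
3. Enter the normalized value as the culture's baseline, with no beacon correction or extra control.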